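An empty-looking well is easily scored as having held no progenitor. But single mammary cells in gel can make clones too small to see, which yield colonies when replated. Counting by eye shortchanges whichever population makes smaller clones.

Nearly unchanged average coverage is similarly misleading after nanopore methylation calls are filtered by confidence. Many promoter sites fall below the required number of calls, probably because they are ambiguous in almost every read. Both criteria selectively erase real things that are hard to see.

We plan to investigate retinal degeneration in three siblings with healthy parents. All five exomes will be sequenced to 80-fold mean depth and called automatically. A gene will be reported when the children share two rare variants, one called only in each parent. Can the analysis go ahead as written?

This plan also equates unseen with absent, so its losses will fall on the least visible cases. A parental allele beside a repeat is our small clone, and good mean depth no more guarantees its call than it protects those promoters. Missing it deletes the causal gene without warning. Revise the analysis first.

1. Across all genes, list those with at least two rare heterozygous coding or splice-region variants in all three children.
2. Rank and phase using the parents, retaining variants called in neither.
3. View the family's reads at those variants before rejecting any, even where a parent is confidently called homozygous reference.
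4. Verify survivors and segregation by Sanger sequencing.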